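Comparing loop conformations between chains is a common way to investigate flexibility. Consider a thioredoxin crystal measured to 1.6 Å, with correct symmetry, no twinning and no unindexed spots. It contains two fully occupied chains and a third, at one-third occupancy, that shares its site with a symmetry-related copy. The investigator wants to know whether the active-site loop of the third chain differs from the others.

Superimposed densities make this loop easy to mistrace, so first rebuild in a temporary tripled cell. Include the third chain once, fully occupied and clash-free, and keep the translated ordered chains identical. For tripling along a, reindex as (3h, k, l). Crucially, extend the existing free-R flags to every unmeasured reflection, so that REFMAC5 calculates the missing terms and separates the images. After rebuilding, collapse to the true cell, restore occupancy 0.33 and refine before comparing or depositing. The procedure is little tested and model-biased, so verify the loop against the original cell's difference map.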